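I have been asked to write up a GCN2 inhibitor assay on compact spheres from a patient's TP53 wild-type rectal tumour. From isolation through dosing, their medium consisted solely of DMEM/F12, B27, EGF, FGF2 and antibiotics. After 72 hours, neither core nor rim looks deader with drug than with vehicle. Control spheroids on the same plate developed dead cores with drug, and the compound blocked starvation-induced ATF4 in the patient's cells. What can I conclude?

Images like these arise when a dye enters cells with damaged membranes, so a responding sphere lights up at its nutrient-poor centre. GCN2 inhibition can cause this within three days in rich medium, apparently provided that TP53 works.

I would distrust a negative obtained in Y-27632, because that survival supplement can suppress the killing. Findings are mixed across labs, so I would check by dosing with and without it. But these cells have never received it. There is nothing to wash out, and the ordinary comparison stands.

I will calculate integrated density − (object area × mean background) for cores and rims, then compare drug with vehicle. The control spheroids show that the assay detects death, and ATF4 blockade shows that the compound acts. Removing glutamine would only be exploratory, as inhibition reportedly kills starved cells in some hands and protects them in others.

If the numbers match the images, I will report no killing at this dose over 72 hours. Growth would need its own measurement.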